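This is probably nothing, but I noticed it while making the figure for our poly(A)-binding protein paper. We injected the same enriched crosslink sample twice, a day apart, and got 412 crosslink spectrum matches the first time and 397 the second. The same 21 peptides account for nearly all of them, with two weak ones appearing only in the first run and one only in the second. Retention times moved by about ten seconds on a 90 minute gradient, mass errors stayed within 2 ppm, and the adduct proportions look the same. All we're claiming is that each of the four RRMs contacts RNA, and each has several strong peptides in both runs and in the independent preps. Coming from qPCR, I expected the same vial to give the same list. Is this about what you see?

Yes, that's normal, and it is good reproducibility for a crosslink sample. Your counts differ by under 4%, and a ten second shift, mass errors within 2 ppm and unchanged adduct proportions all indicate a stable sample and instrument.

Unlike qPCR, which measures targets you specify, data-dependent acquisition chooses which ions to fragment as they elute. Strong ones get picked nearly every time, while weak ones may be missed or score just either side of the cutoff. That explains your three peptides that come and go.

Your claim that all four RRMs contact RNA rests on several strong peptides per domain, reproduced in independent preps, so there's no need to rerun anything.

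For the figure, map the peptides supported by the independent preps onto the four RRMs, and put the full list, with detections per run, in a supplementary table. Describe these two injections as technical replicates, use the number of independent preps as your n, and state your false discovery rate threshold. Spectrum counts also reflect crosslinking chemistry and ionisation, so present them as evidence of contact without ranking the domains by affinity. Go ahead and finish the figure.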